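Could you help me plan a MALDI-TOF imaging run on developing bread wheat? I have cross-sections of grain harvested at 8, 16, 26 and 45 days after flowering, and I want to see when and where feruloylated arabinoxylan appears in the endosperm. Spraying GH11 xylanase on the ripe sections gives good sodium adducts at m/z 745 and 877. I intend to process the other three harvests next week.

Add acetylxylan esterase to the xylanase, preferably for all four harvests. Young arabinoxylan is heavily acetylated, so xylanase alone releases strong ions at 743 and 875. Their M+2 isotopes, about a tenth as intense, fall within roughly 0.01 Da of your much weaker targets. Your early maps could mostly show acetylation and even reverse the developmental trend.

First check that the esterase, such as a CE6 enzyme, leaves a feruloylated standard intact. Alkali is unsuitable because it strips ferulate too.

Desalt both enzymes into water and spray finely at 0.3 µL/mm², starting with 5 U/mL xylanase. Incubate for three hours at 40 °C in saturated humidity. Raise the esterase dose on day 8 tissue until the ladders of peaks spaced 42 Da apart disappear. Give neighboring sections xylanase alone to locate acetylation.

Apply equal amounts of xyloglucan heptasaccharide as an internal standard, followed by DHB with equimolar dimethylaniline. Trust a map once 743 and 875 are gone while 745 and 877 persist. Then compare feruloylated-to-nonferuloylated signal ratios as relative indices.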